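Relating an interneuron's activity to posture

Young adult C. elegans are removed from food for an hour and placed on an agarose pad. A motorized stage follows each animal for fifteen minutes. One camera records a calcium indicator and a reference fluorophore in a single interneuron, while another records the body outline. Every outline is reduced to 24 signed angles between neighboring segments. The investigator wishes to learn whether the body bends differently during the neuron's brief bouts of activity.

The decisive step is to measure undulation and turning separately. Both contribute to total bending, the sum of absolute angles, but their amplitudes tend to vary inversely. An animal that leaves a curve and begins a vigorous straight run may therefore keep almost the same total. Signed averages and phase analyses offer little protection, because an amplitude change need not have a consistent side or phase.

Begin with a principal component analysis of pooled wild-type postures that include travel and turns. Hold the resulting components, or eigenworms, fixed across conditions and genotypes. With e₁ and e₂ denoting the first two, calculate the following for every posture θ.

- The undulation mode is u = (θ·e₁)e₁ + (θ·e₂)e₂, with amplitude U = Σ|uᵢ|.
- The turning mode is the entire residual r = θ − u, with amplitude T = Σ|rᵢ|.
- Total bending is Σ|θᵢ|, which cannot be obtained by adding U and T.

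Next, verify the decomposition. Expect four eigenworms to account for about 85% or more of the variance. Displayed against time and body position, u should show orderly waves that quicken with crawling speed. T should increase with path curvature, and its largest values should be checked against the video for faulty outlines.

Select forward movement, reserving reversals and pauses for separate study because their calcium signals can dominate. Average each amplitude around the calcium peaks, using comparison windows of one to two seconds adjusted to the transients. A negligible overall correlation is no reason to omit this step. A credible effect recurs across animals and is absent with time-shifted traces and with the reference fluorophore.

Opposed changes describe one shift in bending style and cannot distinguish command from feedback. Both modes may also be unchanged. Neural support for the approach is still narrow, and swimming or severely uncoordinated animals require fresh validation.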